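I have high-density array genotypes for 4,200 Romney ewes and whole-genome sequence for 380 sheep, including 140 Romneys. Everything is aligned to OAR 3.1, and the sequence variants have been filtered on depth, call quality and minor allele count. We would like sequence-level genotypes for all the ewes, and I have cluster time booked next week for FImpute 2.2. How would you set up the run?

Before writing the input files, count sequence variants and array markers in non-overlapping 1-Mb windows. Flag windows well below their chromosome's median for markers, especially if they are well above it for variants. Your filters leave these regions in, yet their haplotypes are hard to distinguish, and one can make FImpute abort a whole chromosome.

Remove 70–74 Mb of chromosome 10 from the reference, the ewe genotypes and the map, then renumber the marker indices. Evidence for that crash is limited, so check the block against your counts. Keep but flag the major histocompatibility complex, at about 25–28 Mb on chromosome 20. Expect weak patches on chromosomes 4, 7, 14 and 21 and at chromosome ends too. If another chromosome aborts, drop its most extreme flagged block before requesting more memory.

Finally, run five-fold cross-validation, withholding each fifth of the sequenced Romneys from the reference and masking them to array density. Plot the true-versus-imputed correlation by window, since chromosome averages conceal local failures. Distrust windows below about 0.7, and report removed intervals as untested.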